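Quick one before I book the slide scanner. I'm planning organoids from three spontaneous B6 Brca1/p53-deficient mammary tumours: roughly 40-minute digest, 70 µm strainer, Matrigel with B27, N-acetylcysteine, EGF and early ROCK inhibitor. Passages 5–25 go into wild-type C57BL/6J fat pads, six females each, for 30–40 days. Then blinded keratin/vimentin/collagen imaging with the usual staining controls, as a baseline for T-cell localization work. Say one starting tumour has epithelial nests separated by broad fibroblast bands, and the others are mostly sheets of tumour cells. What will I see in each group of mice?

Each group should largely resemble its starting tumour. The nested line should give keratin-positive islands separated by broad vimentin-positive, collagen-rich bands, while the other two should give mostly solid sheets with sparse stroma. Expect some variation in take, size and band width among the six mice.

The original fibroblasts will mostly disappear during passaging in that medium, which might seem to doom the bands. But those fibroblasts would only need to survive if the graft had no other source, and the fat pad has plenty. How strongly a tumour recruits and activates them depends largely on its epithelial cells, which you are carrying forward. All three lines enter the same host strain and site, and 30–40 days is generally enough for an established graft to build stroma. Later passages may drift somewhat, but organoid lines usually keep their broad architecture.

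Go ahead and book the scanner. You should have one stroma-rich, nested model and two sheet-like models as your baseline for T-cell localization.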